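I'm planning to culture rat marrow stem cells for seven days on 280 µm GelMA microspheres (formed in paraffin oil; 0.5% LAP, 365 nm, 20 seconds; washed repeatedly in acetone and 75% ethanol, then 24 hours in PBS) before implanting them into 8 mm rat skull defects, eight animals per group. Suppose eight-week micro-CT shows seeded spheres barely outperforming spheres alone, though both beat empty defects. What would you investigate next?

My first thought is whether the spheres could harm the cells before surgery. To erase their benefit, residues would have to kill or arrest most of them. But the cells arrive after curing, so they never meet the UV or its short-lived radicals. Acetone removes the oil, and solvents and LAP diffuse out of a 280 µm hydrogel within minutes, so repeated washes and 24 hours in ample PBS should leave very little. GelMA also supports attachment well. I think toxicity is unlikely, and a routine day-seven viability stain and cell count would document what goes in.

What happens after implantation seems more important. An 8 mm defect initially has little blood supply, and transplanted marrow cells often dwindle within a week or two. Meanwhile, host cells from the dura and bone margins can colonise either set of spheres. That could easily shrink the difference to what is seen here.

I would read the result as scaffold-driven repair with little added benefit from these cells. Next I would track labelled donor cells at roughly days 3, 7 and 14, alongside histology for vessels and new bone. If they vanish early, I would work on survival and vascularisation. If they persist without forming bone, I would try osteogenic priming before implantation.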